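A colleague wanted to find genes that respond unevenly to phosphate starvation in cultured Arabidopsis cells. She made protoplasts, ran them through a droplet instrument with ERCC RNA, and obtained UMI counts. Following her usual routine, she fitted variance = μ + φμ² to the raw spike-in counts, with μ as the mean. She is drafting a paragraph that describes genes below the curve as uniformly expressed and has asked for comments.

The claim of uniform expression does not follow. Even when all droplets receive identical RNA, spike-ins may scatter widely while endogenous genes show little beyond Poisson sampling and depth differences. A plant gene can therefore vary substantially and still fall beneath her curve, especially if it is abundant. Using raw counts also folds unequal depth into φ.

She should redo the analysis with plant genes only. With N_i as each protoplast's total, k_i as a gene's count and n as the number of protoplasts, the expected noise is simply M = Σk_i/ΣN_i. The quantity to compare with it is V = ΣN_i(k_i/N_i − M)²/(n − 1). Repeated draws from Poisson(N_i × M) supply null values of V/M for controlling false discoveries. She should report effect sizes and resist refitting when the excess rises with expression.

Support comes from a few controls, and laboratories disagree, so she should confirm that rare transcripts have ratios around one. Uneven protoplast lysis remains a possible source of any excess.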